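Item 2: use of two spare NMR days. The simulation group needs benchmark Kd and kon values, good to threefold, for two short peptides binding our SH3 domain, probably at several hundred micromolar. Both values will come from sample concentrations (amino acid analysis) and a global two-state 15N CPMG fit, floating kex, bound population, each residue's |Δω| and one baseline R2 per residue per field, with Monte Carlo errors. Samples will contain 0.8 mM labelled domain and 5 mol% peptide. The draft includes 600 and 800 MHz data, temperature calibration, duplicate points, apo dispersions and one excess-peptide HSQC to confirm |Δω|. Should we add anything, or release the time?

With 800 µM domain and 40 µM peptide, how much does the bound population move with affinity? A Kd of 300 µM gives about 3.6% bound domain, while 100 µM gives 4.4% and 900 µM gives 2.3%. Overestimating the population by roughly a quarter therefore uses up the whole threefold allowance, even with perfect concentrations.

Can the dispersions do better? At plausible association rates of ten to a hundred million per molar per second, these peptides would dissociate thousands of times per second or faster. Most nitrogen shift differences would then be in fast exchange, where the fit determines essentially the product of population and squared shift difference. Two fields and many residues do not break that ambiguity. Apo dispersions exclude intrinsic exchange, and temperature calibration keeps the magnets comparable, but neither supplies the population. Monte Carlo errors cannot supply it either.

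The excess-peptide HSQC looks like the missing standard, but does it represent the same state? The fitted shift difference refers to fully bound domain, whereas that spectrum reports whatever occupancy was reached. With 0.8 mM domain, 2 mM peptide and a Kd of 300 µM, occupancy is about 82%. Treating those shifts as complete would inflate the population by about half, implying more bound peptide than the sample contains. A single spectrum cannot establish its own saturation, and loose agreement with poorly determined fitted shifts would be false reassurance.

A titration would resolve this, since fast exchange makes peaks easy to follow and the binding curve yields both Kd and the limiting shifts. The dispersions then need only provide kex, from which koff and kon follow.

I would keep the two days and run an HSQC titration for each peptide, using about ten points with 0.1 to 0.2 mM domain and reaching several millimolar peptide, in the CPMG buffer at the same pH and temperature. Constrain the dispersion fits with those results. If kex is then bounded, report both constants; if exchange is too fast to measure, give the simulation group Kd and a lower limit on kon.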